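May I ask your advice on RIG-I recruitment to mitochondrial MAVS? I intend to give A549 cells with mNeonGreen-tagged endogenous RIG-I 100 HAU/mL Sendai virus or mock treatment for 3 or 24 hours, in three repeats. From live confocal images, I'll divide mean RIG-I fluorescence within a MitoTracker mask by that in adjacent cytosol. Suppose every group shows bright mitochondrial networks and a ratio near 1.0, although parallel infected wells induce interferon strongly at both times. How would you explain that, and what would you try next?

Most likely, only a small fraction of RIG-I is at MAVS at any moment, too little to shift your ratio. I'd read this as signalling without detectable bulk relocation, and next try a proximity ligation assay for RIG-I and MAVS.

A few activated RIG-I complexes can seed MAVS filaments, which then grow by recruiting more MAVS, so strong interferon induction needs very little receptor at the membrane. As a rough illustration, if the mask covers a fifth of the cytoplasm, moving 1% of the RIG-I into it raises the ratio to only about 1.05. By 24 hours, interferon will also have increased RIG-I expression, adding to the diffuse pool.

Might the mask simply be missing MAVS? That would require poor staining or most MAVS to lie elsewhere. Your networks are bright in every group, and most MAVS is anchored in the outer mitochondrial membrane, which confocal resolution effectively merges with the dye signal. Contact sites with the ER fall largely within the same mask, and the peroxisomal pool is minor. The mask is therefore a reasonable stand-in, and I wouldn't expect a MAVS marker to reveal a large hidden accumulation.

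Proximity ligation suits the problem because it reports rare encounters as countable spots without lighting up the free receptor. I'd run it at 1, 3, 6 and 24 hours, with mock and MAVS-knockout controls, and co-stain for nuclear IRF3 to see whether the spots increase in the cells that are responding.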